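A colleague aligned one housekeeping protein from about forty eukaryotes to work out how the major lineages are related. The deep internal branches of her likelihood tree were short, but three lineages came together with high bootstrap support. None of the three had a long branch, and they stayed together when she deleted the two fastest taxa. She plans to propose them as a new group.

Alignments record unequal amounts of change. Fast lineages converge by chance and attract each other, leaving slow ones grouped by ancestral residues, even after the extremes are deleted. She should rank divergence without her tree: count unique substitutions at nearly invariant columns, and record where 100 random sequences, added singly, attach under parsimony. She should then remove branches attracting at least 5% and repeat for about four rounds. If her three lineages consistently rank slowest, rate alone predicts the group. It may be real, but she must report it as indistinguishable from artifact.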